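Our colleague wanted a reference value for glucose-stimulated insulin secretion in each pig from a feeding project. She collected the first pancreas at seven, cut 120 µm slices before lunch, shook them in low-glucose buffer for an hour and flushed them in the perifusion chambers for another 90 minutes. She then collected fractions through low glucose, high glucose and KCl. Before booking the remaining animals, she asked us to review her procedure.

Her schedule may understate each pig's function. In human slices, cutting temporarily blunts the glucose response, and a few hours of preincubation and washout do not appear to restore it. She should culture the slices for about 24 hours on gas-permeable dishes in shallow medium with protease inhibitors, then wash and perifuse as before. Oxygen matters because submerged slices can become hypoxic overnight. The human evidence is thin and may not carry over to pigs, so she should first split consecutive slices from each of a few animals between same-day and next-day runs.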